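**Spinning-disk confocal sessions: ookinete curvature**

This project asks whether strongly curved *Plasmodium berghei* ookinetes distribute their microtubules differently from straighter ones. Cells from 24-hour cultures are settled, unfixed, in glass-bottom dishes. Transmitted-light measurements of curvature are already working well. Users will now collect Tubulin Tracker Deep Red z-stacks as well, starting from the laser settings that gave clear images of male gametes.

The dye was tried on gametes, which label readily, whereas intact ookinetes usually stay dark. The obstacle appears to be entry, so changing microscopes or raising laser power will not remove it.

1. Prepare PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA, and use it throughout for consistency.
2. Keep some cells untreated. Evidence is modest and results conflict between groups, so verify the benefit locally.
3. **Give the remainder 2 minutes in 250 µg/mL L-α-lysophosphatidylcholine, then wash.** This partially opens the cells to dye.
4. Stain both portions at 1:2000 for 45 minutes at room temperature. Image them identically, looking for peripheral signal gained through treatment.
5. Choose cells in transmitted light and note what share label, because only some will. Compare curvature between portions to detect treatment damage.
6. Analyze patterns in labeled cells, since brightness partly reflects access. Confirm apparent gaps by fixed-cell immunofluorescence, and do not assume that treated cells remain alive or able to glide.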